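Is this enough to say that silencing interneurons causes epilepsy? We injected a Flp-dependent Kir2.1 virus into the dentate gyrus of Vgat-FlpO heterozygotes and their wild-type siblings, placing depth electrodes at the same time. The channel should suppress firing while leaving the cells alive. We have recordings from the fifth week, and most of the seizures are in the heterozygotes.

Seizures in such recordings can arise from silencing or from the operated line itself, since Vgat-FlpO heterozygotes may seize after injection and implantation alone. Wild-type siblings lack both the channel and the insertion, so they cannot separate these sources. Report that limitation.

This susceptibility is thinly documented, so test it locally. Randomize carriers to Kir2.1 or a reporter virus with identical surgery. Preferably make expression inducible, allowing two weeks of recovery and at least a week of baseline video-EEG. Record through induction and four further weeks, then compare the groups' changes in seizure frequency.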